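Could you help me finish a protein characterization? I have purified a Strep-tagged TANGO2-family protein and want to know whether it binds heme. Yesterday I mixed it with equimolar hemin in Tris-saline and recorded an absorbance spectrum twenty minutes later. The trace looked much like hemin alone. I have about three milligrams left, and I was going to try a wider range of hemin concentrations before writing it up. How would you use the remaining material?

Spend it on time and redox conditions first. With ferric hemin, these proteins can need over four hours to show a Soret peak, so a quick titration could miss binding too. Dithiothreitol (DTT) can make the peak earlier and larger.

Mix 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. Make one reaction with 5 mM fresh DTT and one without. Give each its own protein-only and hemin-only controls, aged alongside it, because DTT can alter heme in air.

Keep everything dark at 20 °C. Scan 300–600 nm immediately, at 30 minutes, and hourly for six hours. Subtract both buffer-corrected controls and watch for growth near 412 nm. Then titrate 0–30 µM hemin in separate tubes under the better condition, waiting as long as the peak took to plateau.

The timing evidence comes mostly from one bacterial protein, so trust your own curve. Check any positive against a nonbinding protein and by an independent technique. Yesterday's scan leaves slow or reductant-dependent binding untested.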